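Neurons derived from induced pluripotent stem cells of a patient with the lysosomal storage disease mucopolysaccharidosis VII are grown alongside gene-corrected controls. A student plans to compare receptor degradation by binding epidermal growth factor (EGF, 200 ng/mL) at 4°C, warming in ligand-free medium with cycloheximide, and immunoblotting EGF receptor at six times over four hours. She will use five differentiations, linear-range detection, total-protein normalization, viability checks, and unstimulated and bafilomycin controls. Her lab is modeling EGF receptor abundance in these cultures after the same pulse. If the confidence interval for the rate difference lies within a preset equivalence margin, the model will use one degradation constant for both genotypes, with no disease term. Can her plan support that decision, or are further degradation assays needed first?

Let's see, the band she measures is receptor that still has its epitope and runs at full length. It disappears at the first cleavage that removes either property, so a storage-laden lysosome could clip the receptor on time and then clear the fragments slowly. Equal rates wouldn't prove that the lysosomes are healthy. Nor would the blot distinguish surface receptor from intact receptor sitting in endosomes. But the model is about receptor abundance, and intact receptor is what she is counting. Fragment clearance and location would matter for a different claim.

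Could the band fall for some other reason? Cell death or uneven loading could do it, but she has viability checks and total-protein normalization. The unstimulated samples show basal loss, and bafilomycin tests whether the stimulated loss depends on acidification. Could real loss be hidden? Cycloheximide prevents replacement, and linear-range detection takes care of saturation. Cycloheximide can perturb cells, but the exposure is short and shared, and it lets her separate degradation from synthesis.

Then there's the dose. At 200 ng/mL, with cold binding, she may favor degradation over recycling more than a physiological exposure would. That would bother me if they were extrapolating, but they are modeling the same pulse. Similarly, some receptor may come from progenitors or glia, yet the model describes these same cultures, so the lysate samples the right population.

What about two curves that agree only because the data are poor? Six times over four hours should cover the expected decay, and five differentiations supply the replication. If the signal is faint or the differentiations scatter, the interval widens and fails the preset margin. She can't get equivalence merely by missing significance. And if both genotypes degrade slowly but are measured precisely, a shared small constant is a legitimate answer.

So her plan supports the decision, and she needs no further degradation assays first. She should run it as designed and, if the interval falls within the margin, use one constant for both genotypes in this model.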